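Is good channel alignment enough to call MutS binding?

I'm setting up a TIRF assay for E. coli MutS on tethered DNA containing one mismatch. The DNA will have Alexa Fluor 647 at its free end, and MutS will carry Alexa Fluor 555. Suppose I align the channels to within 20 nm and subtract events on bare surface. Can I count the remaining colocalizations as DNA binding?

Not yet. If the DNA's dye attracts your protein, those events will survive both precise alignment and surface subtraction, because dye and DNA share a position. Human TFIID labeled with Atto565-Tris-NTA seems to be attracted to Atto633 this way on polystyrene-coated glass. That does not tell us whether MutS with your labels will be, so check.

Build a unique restriction site into the labeled primer or oligo, about ten nucleotides from the dye, and tether by the far end. Make a mismatch-free control with the same dye and map it in two matched chambers. Digest one, mock-digest the other, and wash both. Add the same MutS preparation, matching concentration and incubation time, then score at the recorded coordinates. You need both chambers because MutS can also bind ordinary duplex DNA.

A clear excess on the DNA that kept its dye points to false binding at the labeled end. In that case, cut the dye off after mapping and before adding MutS in your real runs. If the chambers agree, carry on with it attached.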